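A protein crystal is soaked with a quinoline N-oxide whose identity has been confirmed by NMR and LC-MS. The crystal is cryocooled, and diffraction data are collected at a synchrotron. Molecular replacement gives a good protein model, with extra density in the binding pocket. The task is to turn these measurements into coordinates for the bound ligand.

Diffraction records the molecules present during exposure, whereas stock analysis describes only the starting material. In between, this ligand's oxygen can migrate from nitrogen to carbon, probably giving the 2-quinolone. X-rays are the suspected cause, on thin evidence.

Restraints enforce whichever bonds you supply, so tidy geometry cannot reveal the change. The oxygen's position must therefore come from a map calculated without the ligand. Compute Fo−Fc with the pocket empty of ligand and waters, orient the ring, and see which atom carries oxygen. Deposit that species. If the map cannot decide, keep the N-oxide and state the uncertainty.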